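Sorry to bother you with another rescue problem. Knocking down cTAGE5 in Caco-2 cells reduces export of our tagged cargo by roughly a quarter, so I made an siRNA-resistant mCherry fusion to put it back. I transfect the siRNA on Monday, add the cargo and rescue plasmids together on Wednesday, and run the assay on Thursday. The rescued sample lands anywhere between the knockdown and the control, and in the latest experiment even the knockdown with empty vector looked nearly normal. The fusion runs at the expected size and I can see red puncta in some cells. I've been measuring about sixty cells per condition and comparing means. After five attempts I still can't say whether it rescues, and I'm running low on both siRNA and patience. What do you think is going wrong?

My best bet is that the knockdown varies between runs, leaving too small a window to see rescue. When the empty vector sample looks normal, there is nothing to rescue, so that run says nothing about your construct. These are the causes I'd consider, likeliest first.

- Knockdown is patchy or inconsistent. Caco-2 cells transfect poorly once they form tight islands, and the cells taking up plasmid may not be those that took up siRNA. Reverse transfect a well-dispersed suspension with 10 to 25 nM siRNA from a fresh aliquot, keep passage and density consistent, and blot every run.
- Your means mix rescued and unrescued cells. Red puncta in only some cells suggests many lack useful amounts of fusion. Score cells with low to moderate mCherry and similar cargo levels, using mCherry alone as the control.
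- Cargo load varies. A partial loss of export capacity can show mainly in cells making lots of cargo, so a weak transfection could make the knockdown look normal. This may not hold for cTAGE5, but it is easy to check. Keep cargo and total DNA amounts constant, and include cells with bright but unsaturated cargo signal.
- The dose or timing is wrong. One day may be too short for rescue, while excess cTAGE5 may disturb exit sites. Try less rescue plasmid, added on Tuesday.
- The tag impairs function, which correct size doesn't exclude. Check that the puncta overlap Sec31 or Sec16, and move or remove the tag if they don't.

Before using more siRNA, reanalyse your existing images. Plot export against total cargo for control and knockdown. If the curves separate as cargo rises, plan to judge rescue in high cargo expressers, with one cutoff for all conditions in a run. In runs with a clear defect, plot export against mCherry intensity per cell at similar cargo levels, since the two plasmids tend to rise together. Recovery in red cells points to a mixed population, while a drop in the reddest suggests overexpression.

Then run one small pilot with only control and knockdown, including Wednesday's transfection, and blot a parallel well. Aim for at least 70 to 80% depletion. Once the defect is reproducible, do three or four rescues with a few hundred cells per condition, comparing experiment medians and setting your knockdown and cargo cutoffs beforehand.

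If it stays noisy, make a lentiviral line with low or inducible fusion expression, which removes one transfection variable. If good depletion still gives only a marginal defect, a CRISPR knockout pool may widen the window.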